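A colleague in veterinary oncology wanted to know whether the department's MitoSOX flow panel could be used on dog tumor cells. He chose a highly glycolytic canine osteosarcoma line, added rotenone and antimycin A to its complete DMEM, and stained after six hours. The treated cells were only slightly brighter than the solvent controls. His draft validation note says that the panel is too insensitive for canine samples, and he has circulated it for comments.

The conclusion is premature, because the cells had glucose throughout the challenge. Glycolytic cancer cells can tolerate hours of these inhibitors with little change in MitoSOX, possibly because glucose maintains their ATP and reducing power. Higher doses are unlikely to fix that. The most useful change is to remove glucose while the inhibitors are present, since the pair can raise fluorescence far more than either condition separately.

This behavior has not been consistent across laboratories and should not be assumed for a dog line. He should split normally grown cells into four groups: solvent with glucose, inhibitors with glucose, solvent without glucose, and inhibitors without glucose.

For the base medium, he needs glucose-free DMEM that retains the usual glutamine and cystine, with glucose added back for the first two groups. Dialyzed serum avoids the roughly 0.5 mM glucose contributed by 10% regular serum. After rinsing each dish twice in warm PBS, he should apply solvent or 0.5 µM rotenone plus 100 µM antimycin A for 4–6 hours. Extra dishes at 1–10 µM antimycin will show whether he can use less.

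Next comes a 30-minute incubation with 5 µM MitoSOX, best done in a glucose-free buffer, which rules out ordinary HBSS. If microscopy shows nonmitochondrial staining, he should lower the concentration. Washed samples should go straight to the cytometer with a spectrally suitable dead-cell stain.

The result to report is the live-cell median at the earliest time giving a distinct shift. If the line expresses abundant SLC7A11, glucose loss may trigger disulfidptosis within the treatment window and force an earlier harvest. Dying cells are no proof of superoxide, whereas loss of the signal on SOD2 overexpression would support its identity. The validation note should wait for this repeat.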